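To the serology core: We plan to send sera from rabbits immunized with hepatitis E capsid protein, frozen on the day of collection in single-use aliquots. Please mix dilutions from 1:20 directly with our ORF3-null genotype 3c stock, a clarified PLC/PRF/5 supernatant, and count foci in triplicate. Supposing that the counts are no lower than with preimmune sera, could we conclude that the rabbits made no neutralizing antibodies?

The usual worry would be antibody damage from repeated thawing, but your single-use aliquots dispose of that.

We are more concerned that you would be reading a lack of effect without knowing that the two partners could touch. A partition can give the same blank as an inactive sample. Cell biologists meet this when lipid fails to pass between cells across a fine-pored insert, yet transfers in unfiltered medium, possibly because the insert stops large carriers.

In your wells, the partition would be a membrane around each particle, with antibody on one side and capsid on the other. Even strongly positive sera can look negative, and you might abandon a working immunogen.

So no, you could not conclude that. Knocking out ORF3 does not bare the capsid in PLC/PRF/5 cells, which release the mutant enveloped and at about wild-type RNA levels. We would give your stock the usual wild-type treatment of 1% sodium deoxycholate for 2 hours at 37°C, then 50 kDa ultrafiltration and a new titration. We would also check that virus-free medium, processed identically, does not harm the cells.

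Please include a known positive serum for us to run against treated and mock-treated virus. If it neutralizes the treated stock and your sera do not, you can report no detectable neutralizing activity at 1:20.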